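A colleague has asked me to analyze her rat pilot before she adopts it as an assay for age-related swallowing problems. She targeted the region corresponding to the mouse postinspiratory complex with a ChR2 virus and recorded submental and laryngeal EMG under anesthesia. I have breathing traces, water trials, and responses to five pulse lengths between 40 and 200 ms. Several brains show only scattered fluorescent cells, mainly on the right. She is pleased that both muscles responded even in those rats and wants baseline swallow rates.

Scattered cells, mainly on one side, are what catch my attention. In anesthetized mice, that kind of expression can produce activity in both muscle groups that passes for swallowing at a glance. However, the laryngeal peak comes first, and the bursts remain inside the pulse and grow with it. Her weakest injections could therefore contribute false swallows to the baseline. The mouse evidence is slight, and I cannot assume it holds in rats, so I need to look directly.

First, I'll use water trials to learn each rat's normal sequence, subtracting submental peak time from laryngeal peak time. I expect positive values. Where water fails, I'll ask about anesthetic depth.

Next, I'll measure the same lag on light trials and note whether activity carries on after brief pulses. For each rat and each pattern, I'll fit burst duration against pulse duration. Pooling patterns could blur a flat relationship with a rising one.

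Then I'll sort into four bins. Swallows keep the positive lag, outlast short pulses, and hardly change in length. Atypical mixed responses have two distinct bursts, a negative lag, and pulse-bound activity with a positive slope. Laryngeal activation also tracks the light but has little submental involvement. The last bin is no response. I'll mark uncertain cases, and I won't merge the middle two bins, since that would conceal the disordered coordination.

Before calculating rates, I'll verify that water swallows pass my timing rules, leaving size out because light-evoked swallows may be smaller. Only the first bin goes into swallows per pulse, split by breathing phase so that late-expiratory misses don't mislead me.

Finally, someone who hasn't seen the EMG should count cells on each side. I'll relate the bins to total and asymmetry, without a cutoff, and present atypical rats separately. Otherwise, she could later mistake a poor injection for an effect of age.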